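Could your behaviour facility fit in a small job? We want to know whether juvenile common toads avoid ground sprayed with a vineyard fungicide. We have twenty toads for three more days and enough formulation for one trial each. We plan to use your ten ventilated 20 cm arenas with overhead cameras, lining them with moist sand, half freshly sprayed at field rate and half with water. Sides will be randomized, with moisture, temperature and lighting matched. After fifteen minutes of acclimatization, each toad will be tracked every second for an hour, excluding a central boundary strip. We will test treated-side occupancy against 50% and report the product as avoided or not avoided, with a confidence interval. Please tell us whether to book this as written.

The booking depends on whether one hour can make both possible verdicts meaningful. Side bias and attraction to damp sand are covered by randomization and matching. Ambiguous positions are handled by the boundary strip. Vapour could blur the contrast in a small arena, but ventilation limits this, and the contact choice remains. Treating each second as a replicate would be wrong, but one occupancy value per toad is the natural reading of the proposal.

The remaining question is how much choosing each value contains. As a matter of general natural history, toads often freeze after handling, sit for long periods and vary their activity over the day. A fungicide may also become aversive only after skin uptake or irritation. An hour could therefore yield 3,600 records of wherever the animal first settled, and fifteen minutes of acclimatization does not exclude that.

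In the extreme case, each toad scores either zero or 100%, and twenty animals behave like twenty coin tosses. The confidence interval would extend about 22 percentage points either side of 50%, concealing substantial avoidance. Reporting the interval would reveal that imprecision, but would not reveal a response that begins after filming ends. There is no formulation for a second attempt.

Recording time, however, is available. Ten arenas and twenty toads require two batches, so two runs of 24 hours fit within three days using the same animals and spray. Each would cover a full activity cycle and allow many more relocations, while still containing the original hour. Residues will age, but they also do so in a vineyard. The main added risk is drying, which would threaten both the toads and the comparison.

A false negative from the short trial is a risk rather than a certainty, but the longer design is very likely more informative. The facility should book two 24-hour runs instead, filmed under infrared during darkness, with both halves kept equally moist throughout. Each toad's treated-side occupancy over the whole run should be the primary outcome, tested against 50% and reported with its confidence interval.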